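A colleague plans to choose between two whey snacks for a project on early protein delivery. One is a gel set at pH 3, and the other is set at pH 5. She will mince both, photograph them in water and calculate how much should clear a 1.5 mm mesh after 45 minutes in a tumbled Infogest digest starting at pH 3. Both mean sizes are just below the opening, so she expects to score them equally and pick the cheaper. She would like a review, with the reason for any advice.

Don't score them equally from photographs. Expect the pH 5 gel to pass completely, while about a fifth of the pH 3 gel's nitrogen stays behind. That retention is established, but its cause isn't. Clumping is suggested only by appearance, and slowly eroding oversized fragments could also explain it.

Sieve duplicate digests, including at 45 minutes, with matching small rinses. Subtract the enzyme and fluid blank from filtrate nitrogen, then divide by fresh mince nitrogen. Compare this with the images, and where they conflict, rank the snacks on sieved passage and name the digestion method.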